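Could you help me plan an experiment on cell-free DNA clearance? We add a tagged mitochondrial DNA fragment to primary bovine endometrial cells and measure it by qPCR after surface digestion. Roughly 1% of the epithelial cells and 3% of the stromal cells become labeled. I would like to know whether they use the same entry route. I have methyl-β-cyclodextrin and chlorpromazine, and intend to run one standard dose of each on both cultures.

Put most of your effort into finding doses that leave membranes intact, separately for each culture. Your drugs can inhibit only a few cells but can make any of them permeable, and digestion may leave the admitted DNA behind. The signal can then rise tenfold or more. Since a drug may damage one cell type and spare another, your design could mistake different sensitivities for different routes.

1. Establish the competent fraction, f, in each culture using fluorescent fragment and protease stripping. Verify by confocal imaging that the label is inside.
2. Widen the panel to several drugs per pathway, adding nystatin and cytochalasin D, and run dose series. Count labeled cells throughout. A growing positive fraction is a warning.
3. Keep an impermeant dye present with the DNA. The increase in the dye-positive fraction over vehicle gives d. Probe brightness in leaky cells divided by that in competent cells gives k. Also regard cells glowing in unrelated channels as damaged.
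4. Apply R ≈ r + kd/f, where R is treated signal over control and r is the share of real uptake remaining. To see a halving, you might keep kd/f under 0.1. If k is 1, that allows only 0.1% new leakage in epithelium and 0.3% in stroma, which a routine viability count cannot resolve.
5. At acceptable doses, use DNase, then proteinase K, and normalize the fragment to a nuclear gene. If no dose qualifies, replace the drug or sort intact cells first.
6. Set the qPCR beside your cell counts, because a treatment can change labeling without changing entry.
7. Name a route only after independent inhibitors repeatedly reduce internalized DNA. Report big increases as probable damage with the pathway unresolved.

The evidence for this artifact is thin, and the calculation, dye and sorting have not been validated. Check whether removing dye-positive cells removes any excess signal in your cultures.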